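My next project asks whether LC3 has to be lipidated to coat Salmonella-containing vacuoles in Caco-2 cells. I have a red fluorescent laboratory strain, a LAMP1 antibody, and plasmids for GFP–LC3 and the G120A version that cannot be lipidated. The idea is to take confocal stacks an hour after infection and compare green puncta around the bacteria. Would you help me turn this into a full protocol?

First find out whether the cells' own unlipidated LC3 moves onto membranes. Treat infected and uninfected Caco-2 cells with saponin to release soluble protein, then blot the retained material for LC3 and a membrane loading control. Quantify LC3-I and LC3-II separately against that control.

This matters because a diffuse G120A signal can conceal recruitment. In HeLa cells infected with dengue, Zika or poliovirus, the mutant barely forms puncta in the wild type, yet forms them when ATG5 is knocked out. That pattern is not established for your system, so let the blot guide you.

If retained LC3-I increases, put no trust in a diffuse mutant and go to knockouts. If LC3-II alone increases, your planned imaging and the blot can be presented as consistent with lipidation dependence. To say that LC3 strictly has to be lipidated, continue with these steps.

1. Validate an ATG5-null Caco-2 line by showing that LC3-II remains undetectable after 50 μM chloroquine.
2. Transfect null and parental cells with each plasmid individually, aiming for the same expression throughout.
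3. Assign each combination to mock infection, Salmonella or a two-hour starvation. Expect starvation puncta only from normal GFP–LC3 in parental cells.
4. Count puncta in each cell and correct every combination with its own mock baseline.
5. Use LAMP1 to locate vacuoles and confirm that they still form in null cells. Stain p62 as well, because it binds G120A and accumulates without ATG5, so aggregates could pass for recruitment.

Should both reporters coat vacuoles in null cells, conclude that lipidation is unnecessary there. Should vacuoles form in both lines but attract only normal GFP–LC3 in parental cells, write that your results support a requirement.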